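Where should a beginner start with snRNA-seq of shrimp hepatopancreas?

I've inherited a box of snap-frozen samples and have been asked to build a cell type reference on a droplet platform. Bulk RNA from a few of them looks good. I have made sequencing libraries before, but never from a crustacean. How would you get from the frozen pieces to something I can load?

Most people reach for salt-Tris with roughly 0.03% Tween-20 and chop for five to ten minutes, which is too harsh here. The freeze and subsequent thaw in buffer have already let the nuclei out. Detergent can wreck them, and you shouldn't count on enzyme inhibitors to save them.

So use no detergent and no lysis wait. Your buffer is 75 mM NaCl, 5 mM Tris-HCl at pH 7.5, 0.5 mM CaCl₂ and 11 mM MgCl₂. Supplement it with 0.01% BSA for chopping, or 40 U/mL RNase inhibitor for washing.

Tip 10–50 mg of frozen tissue into 1 mL of chopping buffer on ice. Snip for a minute, then pipette for half a minute with a P1000 and half with a P200. Strain at 40 µm, then 20 µm, to keep debris off the chip. Chase with 1 mL of chopping buffer, add 3 mL of wash, and spin (500 g, five minutes, 4°C). Resuspend in 20 µL of wash per milligram.

These timings haven't been optimized, so stain a practice prep. You want smooth, free nuclei, and should ease off if they bleb.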